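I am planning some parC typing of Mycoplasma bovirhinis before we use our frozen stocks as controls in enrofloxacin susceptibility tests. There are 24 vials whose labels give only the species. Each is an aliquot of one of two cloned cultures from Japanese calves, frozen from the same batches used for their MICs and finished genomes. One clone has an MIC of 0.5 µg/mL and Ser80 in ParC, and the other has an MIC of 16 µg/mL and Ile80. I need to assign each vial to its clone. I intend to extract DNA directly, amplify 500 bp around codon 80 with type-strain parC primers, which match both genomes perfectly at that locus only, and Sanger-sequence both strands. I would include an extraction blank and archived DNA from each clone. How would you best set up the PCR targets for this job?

With only two possible clones in the freezer, you need just one reliable difference between them, and the finished genomes give you one at codon 80. Fluoroquinolone resistance often involves gyrA as well, and parC alone might not explain a 32-fold difference in MIC. That would matter if you were predicting susceptibility in unknown isolates. Here both MICs are already measured, so the codon only has to identify the clone, whatever its share in causing resistance.

Could a vial have changed since it was characterized? A resistance mutation can carry a growth cost, allowing revertants or other variants to gain ground during drug-free passage. Your vials, however, are aliquots of the same cloned batches used for the MICs and genomes, so there has been no intervening passage in which that could happen.

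Primers designed from a type strain can miss a field isolate or amplify a related sequence, such as gyrA or a second copy of parC. Yours match both finished genomes perfectly and only at the intended locus, which makes either problem very unlikely. The surrounding sequence in a 500 bp product will also confirm what you amplified, and a codon near its middle should read clearly from both strands.

That leaves handling errors. Medium carried through direct extraction might inhibit the PCR, but this would give you a failed reaction rather than the wrong identity. The blank checks for contamination introduced during extraction, and the archived DNAs show that both alleles are being read correctly. Sanger sequencing could miss a small admixture, but nothing in the history of these cloned stocks suggests mixing, and a substantial mixture would appear as a double peak.

Additional targets would therefore multiply the work across 24 vials while repeating an answer you can already obtain with high confidence. Use the single parC amplicon with the controls you have planned. Label the Ser80 vials as the clone with an MIC of 0.5 µg/mL and the Ile80 vials as the clone with an MIC of 16 µg/mL.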